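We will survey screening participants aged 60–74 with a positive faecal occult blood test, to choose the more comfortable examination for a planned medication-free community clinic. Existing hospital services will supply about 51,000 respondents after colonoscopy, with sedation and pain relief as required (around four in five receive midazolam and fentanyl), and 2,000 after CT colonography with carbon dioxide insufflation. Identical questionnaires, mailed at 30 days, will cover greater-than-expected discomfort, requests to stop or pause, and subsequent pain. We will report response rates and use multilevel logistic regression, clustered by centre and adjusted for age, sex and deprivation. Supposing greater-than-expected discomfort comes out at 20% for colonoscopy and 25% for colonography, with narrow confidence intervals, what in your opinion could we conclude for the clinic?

Around four in five colonoscopy patients receive midazolam and fentanyl, which the clinic will not offer. Fentanyl reduces pain, and midazolam reduces anxiety and impairs memory of the procedure, so both lower the discomfort reported at 30 days. CT colonography is normally done unsedated. Its 25% therefore comes from conditions resembling the clinic's, whereas colonoscopy's 20% does not.

This could easily reverse the ranking. If withdrawing the drugs tipped just one in sixteen medicated patients into reporting unexpected discomfort, the five-point advantage would vanish, and a larger shift is plausible. Narrow intervals and adjustment for age, sex and deprivation do nothing to correct this. The unsedated fifth are a poor substitute, because they are largely people who chose to go without and coped.

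You could conclude that colonoscopy with medication available exceeds expected discomfort somewhat less often than colonography, but not that it would be more comfortable in your clinic. To make that choice, compare the tests without medication in people eligible for both, ideally randomised, with pain rated directly on the day.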